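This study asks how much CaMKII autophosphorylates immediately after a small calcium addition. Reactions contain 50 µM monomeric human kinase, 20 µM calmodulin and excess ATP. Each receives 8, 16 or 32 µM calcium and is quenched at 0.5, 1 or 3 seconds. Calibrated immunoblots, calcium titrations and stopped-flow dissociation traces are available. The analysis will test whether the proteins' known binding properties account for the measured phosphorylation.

The primary model will follow calcium loading of each calmodulin lobe over time. This choice matters most, because calculating fully loaded calmodulin (CaM4) at equilibrium can overpredict phosphorylation by two orders of magnitude under such conditions. The likely cause is that scarce calcium is scattered among molecules whose fast N-lobes and slow C-lobes are seldom filled simultaneously. Permitting only CaM4 to bind kinase introduces an opposite error of merely three- to fourfold.

1. We will treat each addition as a finite pool and conserve calcium across all species.
2. We will write mass-action equations for nine loading states, with zero to two ions per lobe, each free or kinase-bound. Calmodulin can thus bind kinase first and finish loading afterward.
3. Every cycle will satisfy Kd(calcium, free calmodulin)/Kd(calcium, bound calmodulin) = Kd(kinase, before loading)/Kd(kinase, after loading). Fits to the dissociation traces will divide that ratio between on and off rates.
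4. Calmodulin-bound subunits will pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times more slowly with a single loaded lobe. We will integrate from the calcium-free protein mixture to each quench time.
5. We will sample uncertain parameters and rank their partial rank correlations with output at each readout. These will include pairing affinity and, especially for the lowest dose, kinase affinity for calcium-free calmodulin.
6. We will plot free calcium and all loading states. Summed CaM4 species must not exceed 2, 4 and 8 µM for the respective doses.

Exploratory runs may use a four-state kinetic model that loads each lobe's ions together, accepting an upward bias of roughly 10 to 60%.

These error sizes come from well-mixed monomer models and have not been validated experimentally, so we will compare kinetic and equilibrium predictions directly with the blots. They also do not distinguish slow loading from calcium depletion. Any extension to clamped calcium, pulses or holoenzymes will require recomputing them.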